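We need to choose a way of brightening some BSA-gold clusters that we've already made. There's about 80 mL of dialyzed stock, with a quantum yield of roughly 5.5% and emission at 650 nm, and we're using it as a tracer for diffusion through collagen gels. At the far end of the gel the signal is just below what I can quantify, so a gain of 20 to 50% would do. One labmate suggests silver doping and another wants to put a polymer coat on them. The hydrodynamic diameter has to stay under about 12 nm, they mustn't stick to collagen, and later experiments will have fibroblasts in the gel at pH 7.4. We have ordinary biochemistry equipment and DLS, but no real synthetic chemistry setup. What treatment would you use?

If your BSA was fatty acid-free, I'd try palmitic acid first. It binds albumin and can add about a quarter to the yield with little size change, probably by making the clusters' surroundings more rigid or less polar. The gain is uncertain in older, dialyzed stock, so test six per albumin (1.5 µL of 15 mg/mL in ethanol per mg BSA) against an ethanol-only aliquot, then run the checks in steps 4 and 5.

For ordinary BSA, or if that falls short, use silver doping. It adds almost nothing to the diameter, whereas a polymer coat could exceed 12 nm or, if cationic, stick to collagen.

1. Exchange a few millilitres into water if your stock is in PBS or saline, since chloride precipitates silver.
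2. Add fresh 1 mM silver nitrate to aliquots at 0, 0.02, 0.05, 0.1, 0.2 and 0.5 silver per gold, estimating gold from your synthesis. Match the volumes and leave overnight in the dark.
3. Record full spectra, because the emission may shift blue. Choose the lowest dose that gives enough signal through your imaging filters.
4. Dialyze against water, then your working buffer. Check the size by DLS and confirm that the gain survives in culture medium at 37 °C for the length of an experiment.
5. Compare washout from collagen and fibroblast viability against untreated clusters, since released silver or palmitate can be toxic. Then scale up, keeping some stock untreated.

If the gain fades or the cells suffer, concentrate the untreated stock 1.5-fold in a 10 kDa spin filter. In fact, if your experiment allows a higher loading concentration, try that before either treatment, as the far-end signal should rise proportionally. Longer exposures or pixel binning may also close the gap.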